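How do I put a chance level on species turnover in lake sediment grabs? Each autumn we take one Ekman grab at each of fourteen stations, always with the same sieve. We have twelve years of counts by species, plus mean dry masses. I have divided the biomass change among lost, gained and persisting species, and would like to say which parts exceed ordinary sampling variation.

Get the chance level from inside each grab. Randomly deal its animals into halves A and B, and run your partition between them both ways. Call that a gap of zero years. Then redo your between-year partitions on those halves, A against A and B against B, so sampling effort matches. Regress each component on the gap, zeros included, allowing for repeated stations and years. Pooling years and reshuffling with fixed totals would disguise a general decline as chance. Evidence that halves mimic real replicates is thin, and sediment animals clump, so check against some duplicate grabs.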